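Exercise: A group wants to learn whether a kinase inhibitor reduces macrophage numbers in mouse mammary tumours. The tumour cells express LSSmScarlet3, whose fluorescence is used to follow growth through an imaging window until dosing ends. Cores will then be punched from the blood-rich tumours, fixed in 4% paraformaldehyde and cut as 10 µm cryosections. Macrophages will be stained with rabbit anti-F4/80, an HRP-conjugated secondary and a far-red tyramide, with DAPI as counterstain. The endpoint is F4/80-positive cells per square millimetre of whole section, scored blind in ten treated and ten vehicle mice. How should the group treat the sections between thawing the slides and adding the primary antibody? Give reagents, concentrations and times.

Let's begin with what is on the thawed slide: fixed, blood-rich tumour in water-soluble embedding medium. Later, tyramide will be deposited wherever something can use peroxide to oxidise it. We intend that to be the HRP on the secondary, but haemoglobin in red cells and peroxidases in granulocytes can do it too, and paraformaldehyde does not reliably stop them.

Would that change the count? Red cells lack nuclei, but granulocytes have them, and deposit around a haemorrhage could make neighbouring cells look positive. If the inhibitor alters vessels or necrosis, this error could differ between groups despite blind scoring. So we need a peroxide quench.

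Now consider what the peroxide might damage. It could dim LSSmScarlet3, but that protein has finished its job when dosing ends, and the denominator is whole-section area. Any surviving fluorescence should be barely excited by far-red illumination. Oxygen bubbles are a more practical concern, because they can lift bloody cryosections, so I would dry the slides well and use a moderate concentration for longer.

Next come the antibodies. The primary is rabbit, so a cross-adsorbed secondary should largely ignore mouse immunoglobulin. There is no biotin step to protect, and serum should handle ordinary sticking. Heat retrieval is unlikely to be needed in these cryosections and could cost tissue.

I would therefore air-dry the slides for 30 minutes, wash three times for 5 minutes in PBS, and quench in fresh 1% hydrogen peroxide in PBS for 30 minutes. Wash three more times for 5 minutes, then block for 60 minutes in PBS containing 5% normal serum from the secondary's host, 1% BSA and 0.1% Triton X-100. Do everything at room temperature, then drain and add the primary. As the one check, first take a particularly bloody section through the whole stain without primary, where the far-red channel should be nearly dark. I am confident that quenching is needed, and fairly sure this strength will suffice.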